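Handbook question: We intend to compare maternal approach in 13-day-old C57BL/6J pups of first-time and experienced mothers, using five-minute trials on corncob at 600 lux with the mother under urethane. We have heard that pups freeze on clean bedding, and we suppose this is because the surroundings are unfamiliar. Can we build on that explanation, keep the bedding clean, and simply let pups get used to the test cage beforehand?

A failed approach is recorded whenever a pup does not arrive, whether it wandered off or never moved. Bench experience is that most pups this age freeze on entirely clean bedding, but the cause is unknown. Unfamiliarity is possible, as are handling and bright light, so you cannot count on familiarization to fix it.

1. Collect each litter's soiled bedding from the same cage location, equally long after a cage change, so that sampling is comparable.
2. Spread 30 cc mixed with 100 cc of clean corncob. About nine in ten normally reared pups approach on this, which makes it practical without proving it better in a direct comparison or explaining the freezing.
3. Position the mother consistently and film each pup alone for five minutes. Keep her and the waiting pups warm, since they chill easily.
4. Clean, dry and refill the cage between pups to remove the previous pup's traces.
5. Score immobility apart from approach, because stillness can pass for weak attachment.

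Base your plan on the mixture, and leave the explanation open.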